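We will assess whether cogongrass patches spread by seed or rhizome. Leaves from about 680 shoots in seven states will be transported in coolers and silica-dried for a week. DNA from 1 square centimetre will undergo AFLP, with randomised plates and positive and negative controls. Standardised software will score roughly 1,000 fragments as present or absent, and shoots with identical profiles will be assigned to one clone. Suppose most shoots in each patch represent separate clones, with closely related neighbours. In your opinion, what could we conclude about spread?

Let's ask what a scored band really is. It records that a fragment was cut, ligated and amplified well enough to cross a threshold. Genotype affects that, but so do incomplete digestion, DNA quality and peaks sitting near the cutoff. Standardised software applies the same cutoff every time, but it cannot make the peaks identical.

Now let's imagine a patch with no seedlings at all, just one plant spreading by rhizome. AFLP replicates commonly disagree at roughly 1 to 5% of markers, so two shoots would differ at about 10 to 50 of our 1,000 fragments. Even at 0.5%, we expect five mismatches and a perfect match less than 1% of the time. For most pairs to match, disagreement would need to be below roughly 0.07%, which is unrealistic. Our rule would therefore split that one plant into many very similar clones, which is exactly the supposed result.

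The leaves can add differences too. Fungi on or inside them contribute DNA, and uneven preservation affects digestion. These are probably secondary, but they push the same way. Randomising plates spreads the error without removing it, and a positive control does not capture variation between field extractions.

So we could not conclude that the patches spread by seed. Rhizome spread plus scoring error would produce this pattern, and it is the likelier reading for such a strongly rhizomatous grass, although related seedlings remain possible. We should independently re-extract and run about 10% of samples, include shoots known to share a rhizome, and drop unreliable markers. We can then set a mismatch threshold from those replicates and reassign clones. If neighbours differ no more than the replicates do, that supports rhizome spread. Only differences clearly beyond that range, ideally confirmed with microsatellites or SNPs, would support recruitment from seed.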